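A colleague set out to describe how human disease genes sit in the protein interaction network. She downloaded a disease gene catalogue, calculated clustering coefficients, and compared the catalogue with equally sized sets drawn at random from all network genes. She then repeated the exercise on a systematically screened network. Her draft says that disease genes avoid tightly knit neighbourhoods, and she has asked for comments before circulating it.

The analysis supports a description, but it leaves function as an untested explanation. A catalogue rich in metabolic enzymes could look loosely clustered simply because metabolism is sparsely connected. The second network reduces study bias while preserving that biology, and adding degree-matched controls would not remove it either.

She should compare against non-disease genes of the same functional makeup. Using annotated network genes, she can tally the catalogue over several dozen broad GO process terms, leaving out electronic and interaction-based evidence. Since genes belong to several terms at once, the controls must be fitted jointly. Starting from a random non-disease set of equal size, she should substitute one random gene at a time, keeping a substitution only if the sum of squared tally differences shrinks. A run ends at zero or after 100,000 attempts, by which point it should have levelled off.

With 1,000 independent, well-matched and reasonably distinct sets, she can ask how often their clustering quartiles are as extreme as the catalogue's. The draft should present both comparisons. Such gaps usually narrow, but they can persist or even reverse, so her conclusion should wait.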